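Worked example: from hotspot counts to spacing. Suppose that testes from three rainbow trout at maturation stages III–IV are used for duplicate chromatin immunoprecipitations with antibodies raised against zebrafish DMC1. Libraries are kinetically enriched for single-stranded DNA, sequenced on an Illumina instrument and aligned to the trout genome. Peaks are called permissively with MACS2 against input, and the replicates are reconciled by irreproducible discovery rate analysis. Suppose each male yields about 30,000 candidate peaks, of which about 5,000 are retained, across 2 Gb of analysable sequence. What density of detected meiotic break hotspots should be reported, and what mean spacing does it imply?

The count to use is the 5,000 retained peaks, since the 30,000 candidates were deliberately called loosely to give the reproducibility analysis some noise to work with. Before dividing, it is worth asking whether those peaks represent breaks.

The assay responds to DNA that comes down with the antibody and was single-stranded, so that it can fold back on itself during library preparation. Inverted repeats and collapsed repeats can also produce pileups, and these would recur in both replicates. With no DMC1 signal at all, you would expect a residue of such sites, largely shared with input. To shift your figure by even a fifth, about 1,000 would have to survive both the input comparison and the selection for single-stranded fragments, which seems unlikely in a working experiment. Your existing reads offer a check: resected breaks give forward and reverse strand signal offset on either side of the centre, whereas artefacts generally do not.

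Signal could also be hidden if the zebrafish antibody bound trout DMC1 poorly or the testes held few meiotic cells. However, DMC1 is well conserved, maturing testes at these stages should contain spermatocytes, and thousands of reproducible peaks in each of three males argue against failure. Weak hotspots will still be missed, but the word "detected" already allows for that.

I would report about 2.5 detected hotspots per Mb of analysable sequence per male (5,000 divided by 2,000 Mb), implying a mean spacing of about 400 kb. Do not sum the three males, because their sites may overlap. The spacing is an average over unevenly distributed sites pooled across many cells, so it does not give the distance between breaks in a single meiosis.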